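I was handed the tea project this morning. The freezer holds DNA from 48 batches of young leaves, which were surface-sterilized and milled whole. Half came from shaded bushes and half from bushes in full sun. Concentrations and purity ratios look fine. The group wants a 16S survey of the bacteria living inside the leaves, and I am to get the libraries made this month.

These extracts are mostly tea DNA, so ordinary primers would mainly read organelles. I'll first sequence a few using 799F/1193R, which disfavor chloroplasts, and gel-purify away the longer mitochondrial product. That nearly eliminates host in some labs and tissues but leaves over 90% elsewhere. I must classify reads to know, since chloroplast and bacterial bands overlap.

If tea still dominates, my first PCR gets blocking oligos with 3′ C3 spacers, matching the offending organelles' rRNA genes exactly and bacteria poorly. A mitochondrial blocker alone might suffice. I'll confirm by sequencing with and without blocking.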